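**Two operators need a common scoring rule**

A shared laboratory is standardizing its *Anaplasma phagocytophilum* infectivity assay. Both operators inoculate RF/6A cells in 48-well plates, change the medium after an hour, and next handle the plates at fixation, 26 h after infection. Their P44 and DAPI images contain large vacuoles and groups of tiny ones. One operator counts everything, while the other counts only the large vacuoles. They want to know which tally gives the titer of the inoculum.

**What is wrong?** Neither tally is valid. Progeny start leaving RF/6A cells about 18 h into infection, so the tiny vacuoles are probably second-round infections. Ignoring them does not bring back the large vacuoles that emptied. An untreated plate at this age tends to read low by a factor of about four, which is a guide to the seriousness of the error and cannot serve as a conversion.

**What fixes it?** Run a new plate with chloramphenicol present from 16 h. Bacteria that cannot synthesize protein stay in their original vacuoles.

1. Start the clock by adding fresh inoculum to confluent wells in two twofold series. Do not let the dilutions stand.
2. Spin the plate for 3 min at 1,000 × g and give it 1 h in the incubator.
3. Rinse with warm buffer twice. Continue in medium without antibiotics at 37°C and 5% CO₂.
4. **Dose each well at 16 h with chloramphenicol at a final 105 µM (34 µg/ml).** Record the time, and make no further medium changes.
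5. At 24 h, or 26 h if necessary, apply ice-cold methanol for 10 min.
6. Stain, select wells below 50 vacuoles per 40× field, and average four fields for each dilution. Accept only vacuoles showing both P44 and DAPI.
7. Multiply the average by the well area and fold dilution. Divide by the field area and the inoculum volume in milliliters to obtain infectious units/ml.

**How can you tell it worked?** Each dilution should yield half as many vacuoles as the last, and the single-bacterium clusters should be gone. Examine extra wells fixed with paraformaldehyde, using vimentin to trace vacuole edges. Filled vacuoles near the nucleus without the late marker APH_0032 indicate arrest. If marker-positive empty ones lie at the surface, check the drug and its timing.

**Does it transfer?** Other strains and hosts are untested. Pass supernatant to fresh cells every hour to locate the start of release, and dose about two hours sooner.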